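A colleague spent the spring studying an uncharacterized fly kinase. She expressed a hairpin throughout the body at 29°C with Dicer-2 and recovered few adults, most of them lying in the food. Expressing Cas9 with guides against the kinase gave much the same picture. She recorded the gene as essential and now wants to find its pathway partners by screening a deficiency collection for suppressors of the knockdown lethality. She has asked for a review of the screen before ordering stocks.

Test germline nulls before ordering anything. Sickness has so many causes that a hairpin and guides can produce it through separate artifacts, especially with boosted RNAi. The screen could then recover suppressors of reagent toxicity.

Combine two independent, sequenced null alleles and score survival and movement at 29°C, inverting vials before eclosion. If the nulls share the defect, confirm screen hits against them. If they are normal, run each reagent in null and wild-type backgrounds. Protected nulls suggest genetic compensation. If the hairpin still kills nulls, its lethality is an artifact and cannot support this screen.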